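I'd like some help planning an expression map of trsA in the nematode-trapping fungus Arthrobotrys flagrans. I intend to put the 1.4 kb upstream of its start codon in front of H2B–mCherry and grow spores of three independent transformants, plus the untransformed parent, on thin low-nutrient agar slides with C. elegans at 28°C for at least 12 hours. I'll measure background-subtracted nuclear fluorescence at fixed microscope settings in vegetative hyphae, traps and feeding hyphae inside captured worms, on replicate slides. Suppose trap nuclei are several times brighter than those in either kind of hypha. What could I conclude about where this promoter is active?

I am reading promoter activity through a stable protein, so I first need to consider accumulation. H2B–mCherry probably persists for many hours, and trap nuclei that have stopped dividing could retain it while nuclei at growing tips dilute it, roughly every few hours. That could produce a severalfold difference against tips alone. But vegetative mycelium also contains mature compartments with little division, many older than the traps, which form only after induction. With uniform promoter activity, those should be at least comparably bright. Accumulation is therefore an unlikely explanation for traps outshining vegetative hyphae generally.

Then I wonder whether feeding hyphae are too young to have lit up. mCherry matures in roughly tens of minutes to an hour, whereas colonizing a worm takes several hours. The lag could dim newly formed hyphae, but should matter much less in well-colonized worms, which I would include, extending the incubation if needed. Carryover of stable reporter from the trap would actually brighten feeding hyphae and shrink the contrast.

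Finally, could the worm hide the signal? I would be imaging through roughly 15–60 µm of fairly transparent tissue, where I would expect red fluorescence from focused nuclei to fall by perhaps tens of percent. Explaining the result would take a loss of about 70% or more, and would not account for the dim vegetative hyphae on the same agar. Local background subtraction and the untransformed parent cover autofluorescence.

With the same pattern in three transformants, I would conclude that this 1.4 kb promoter is preferentially active in traps, with lower activity in vegetative and feeding hyphae. That fits a role for trsA around capture or early infection. I would not treat the brightness ratio as an exact ratio of transcription rates, or dim nuclei as proof of silence, but the expression map would stand.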